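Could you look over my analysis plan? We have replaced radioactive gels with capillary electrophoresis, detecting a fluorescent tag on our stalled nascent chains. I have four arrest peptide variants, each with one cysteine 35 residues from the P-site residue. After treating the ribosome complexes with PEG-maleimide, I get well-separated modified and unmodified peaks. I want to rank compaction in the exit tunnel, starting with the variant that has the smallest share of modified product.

Hold off on ranking. Whatever the detector, exposed cysteines reach a labelling ceiling particular to each variant. An extended chain can have the lower ceiling, so your order could come out backwards.

Make single-cysteine versions at 20, 25, 30, 35, 40 and 45 for every variant. From baseline-corrected peak areas, calculate modified/(modified + unmodified). Divide by the level at which that variant's outer positions flatten, scanning further if either end has not flattened. Then rank by the interval where this ratio crosses one half. The further that crossing lies from the P site, the more compact the chain.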